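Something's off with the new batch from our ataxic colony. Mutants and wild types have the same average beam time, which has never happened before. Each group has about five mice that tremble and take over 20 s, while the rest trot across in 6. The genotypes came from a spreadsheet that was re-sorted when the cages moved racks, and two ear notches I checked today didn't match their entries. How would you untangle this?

The spreadsheet sort has very likely separated genotypes from mouse IDs. About five trembling mice in each group is what shuffled labels would produce, and two mismatched notches support that. Treat every entry in this batch as unverified.

Save a copy of the sheet untouched, and pause any breeding or culling that relies on it. Go through every cage recording notch, sex and cage card details, and take a fresh ear biopsy into a tube labeled while the mouse is in hand. Genotype these blind to behavior, with known mutant, heterozygous, wild type and water controls. Meanwhile, compare the sheet with its version history and the original gels and weaning records, which may reveal the bad sort today.

Next, check how the beam times were identified. If they were logged by the notch read at testing, join them to the new genotypes and reanalyze. If the IDs came from the sheet or rack position, rerun the beam. Don't assign genotypes from tremor or speed, since that would guarantee your result.

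If confirmed wild types still tremble, check whether they share parents or cages and involve the vet. Also verify any breeders set up since the move, because an error there will carry into the next generation.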